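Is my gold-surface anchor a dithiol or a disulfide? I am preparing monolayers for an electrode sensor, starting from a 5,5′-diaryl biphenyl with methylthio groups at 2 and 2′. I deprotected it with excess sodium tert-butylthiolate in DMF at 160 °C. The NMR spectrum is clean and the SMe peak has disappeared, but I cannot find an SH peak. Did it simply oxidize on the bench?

Get a soft-ionization accurate mass to see whether both sulfurs are still there. Your conditions can remove one and give mainly the dibenzothiophene, which also has no SH peak. Relative to your precursor, expect −62.019 for that product, −30.047 for the disulfide or −28.031 for the dithiol. Meanwhile, look for a narrow bay-proton signal at roughly δ 8.2–8.7 in CDCl₃, depending on substituents, as a hint of this closure. Its generality is uncertain, but I would suspect it first. Worry about oxidation only once you have confirmed two sulfurs.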